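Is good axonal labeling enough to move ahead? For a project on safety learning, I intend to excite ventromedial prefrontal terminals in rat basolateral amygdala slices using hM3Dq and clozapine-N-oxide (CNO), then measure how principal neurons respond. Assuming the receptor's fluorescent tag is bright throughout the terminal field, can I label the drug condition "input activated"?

Fluorescence only locates the receptor. This treatment can actually weaken that very connection, taking about a third off its evoked current. Reports differ from lab to lab, so find out what your preparation does.

Co-express channelrhodopsin and compare light-evoked excitatory currents before and during CNO. Mix in identically timed recordings from slices without hM3Dq. Should those change as well, use vehicle alone to tell rundown from off-target effects. Reserve the label "input activated" for an increase that appears only when the receptor is present.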